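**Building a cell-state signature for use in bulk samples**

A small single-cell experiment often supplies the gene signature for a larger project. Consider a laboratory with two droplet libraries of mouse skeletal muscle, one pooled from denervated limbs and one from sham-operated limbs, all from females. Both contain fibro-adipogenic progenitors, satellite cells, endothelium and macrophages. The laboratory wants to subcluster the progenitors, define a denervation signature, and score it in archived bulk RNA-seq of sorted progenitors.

A technical shift in a library tends to appear in all its cell types, whereas most biological responses differ among them. Markers drawn from progenitors alone conceal this distinction, so the resulting signature may partly score sample preparation. The protein-coding genes Cmss1 and Cdk8 can shift in this way and escape conventional filters.

The analyst therefore begins by comparing libraries within each major population, flagging genes with an absolute log2 fold change above 1 and the same sign throughout. Coherent biological programs are retained. Isolated, unrelated genes join Cmss1, Cdk8, Gm42418 and Malat1 on the usual mitochondrial, ribosomal, sex and dissociation list, with symbols checked against the annotation.

That list is removed from 3,000 variable features, and the best 2,000 remaining enter scaling and PCA. Counts are preserved. Because marker tests can still return the suspects, they must also be withheld from the signature.

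Support for the named genes is observational, so loadings, markers and library composition should be compared with and without exclusion. Only a persistent state merits a signature, which remains provisional until libraries are replicated.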